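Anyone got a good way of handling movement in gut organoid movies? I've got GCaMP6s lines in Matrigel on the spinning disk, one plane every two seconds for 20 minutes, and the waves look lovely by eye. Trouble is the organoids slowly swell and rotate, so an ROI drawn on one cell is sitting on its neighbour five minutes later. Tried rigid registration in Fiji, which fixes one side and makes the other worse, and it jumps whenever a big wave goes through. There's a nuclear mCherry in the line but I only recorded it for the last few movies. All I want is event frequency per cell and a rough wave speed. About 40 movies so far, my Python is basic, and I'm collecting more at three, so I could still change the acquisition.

At three, record mCherry at every time point, ideally with three to five planes about 3 µm apart, keeping the two-second interval. Let the dish settle on the warm stage for 20 minutes first.

Then track nuclei instead of registering, since rigid registration can't handle swelling and mistakes waves for movement. Fiji's TrackMate can follow mCherry and export GCaMP intensity per spot without Python. Count peaks per tracked minute against a rolling baseline.

For the GCaMP-only movies, try Cellpose with TrackMate on 20-second median projections, or redraw ROIs every two minutes on a few clear cells. Drop cells that leave the plane.

For wave speed, draw a segmented line along the epithelium and measure the kymograph slope. Drift during one wave should be negligible, so your existing movies remain usable.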